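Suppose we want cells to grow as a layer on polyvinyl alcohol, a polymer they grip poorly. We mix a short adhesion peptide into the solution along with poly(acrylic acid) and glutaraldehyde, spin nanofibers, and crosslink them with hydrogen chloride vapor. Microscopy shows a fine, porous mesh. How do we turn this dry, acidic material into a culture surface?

Your instinct is to rinse it, but the first liquid decides whether the peptide stays. Begin with water or medium and it diffuses away over roughly a day, leaving cells no better off than on the bare polymer. Loading more does not rescue it. Instead, immerse the dry mesh in one molar sodium hydroxide, with precautions for corrosives, for twelve hours at room temperature. Then wash with medium until the pH settles at normal. The peptide now remains without an additional coupling reaction, although we do not know why, and these conditions may not be optimal.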